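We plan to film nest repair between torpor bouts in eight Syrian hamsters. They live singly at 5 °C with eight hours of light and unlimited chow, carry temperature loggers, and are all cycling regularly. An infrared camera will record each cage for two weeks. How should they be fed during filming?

Generous feeding in a hibernation study resembles a familiar mistake, in which an ability stays hidden because nothing calls for it. In Syrian hamsters, shortage is a strong trigger. Fed animals wait about three months, whereas those stepped down to 10, 5 and then 3 g daily after three weeks of cold and short days begin about ten days later.

For plenty to cause that delay, however, there must be an onset still to come. These animals are already cycling on their present diet, so restriction has no wait to shorten. Continue the unlimited chow and water, leave the nests and hoards in place, and keep up the daily breathing checks. Use the temperature records to locate each arousal in the footage.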